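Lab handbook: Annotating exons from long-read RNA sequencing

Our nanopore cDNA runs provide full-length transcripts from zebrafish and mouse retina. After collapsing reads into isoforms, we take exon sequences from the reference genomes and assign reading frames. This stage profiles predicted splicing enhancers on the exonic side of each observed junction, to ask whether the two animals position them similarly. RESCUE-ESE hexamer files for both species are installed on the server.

The usual approach is to load the hexamer file matching each sample's species, but here that can manufacture a difference. The zebrafish file is mostly C-rich and A-poor and favours amino acids that are scarce near zebrafish junctions, although those regions closely resemble mammalian ones. It will probably flatten or invert the profile. Neither accurate junction calls nor normalising to exon centres repairs this.

1. Tabulate base composition for shared and species-specific motifs. Compare it with coding sequence and verified enhancers, because the latter are often rich in A and low in C.

2. Measure junction preferences independently of the files. Keep each internal coding exon once, trim it to complete codons and cut it in half so that no codon serves both ends. Fit amino acid frequency against distance for codons 2 to 34 at each end. Use 23 groups, separating the twofold and fourfold blocks of serine, leucine and arginine.

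3. Count each group's codons across all frames of each file's hexamers. Subtract the mean for random sets drawn at genomic codon frequencies and divide by their standard deviation, so that common codons gain no advantage.

4. Take the Spearman correlation of scores with slopes. Expect it to be negative, because groups preferred at junctions decline with distance.

5. Correlate fish slopes with mouse slopes. If they match, suspect any file with odd composition and a reversed sign. If they differ, borrowing mammalian motifs is unjustified.

6. When a file fails, use one set for both animals. Try the shared motifs and the human list, putting each through step 4 first.

7. Report matches divided by hexamer windows for each flank against the core, with suspect motifs shown separately.

These substitutes remain unproven in fish, and the unusual motifs might serve weak splice sites. Check that your conclusion holds under both sets.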